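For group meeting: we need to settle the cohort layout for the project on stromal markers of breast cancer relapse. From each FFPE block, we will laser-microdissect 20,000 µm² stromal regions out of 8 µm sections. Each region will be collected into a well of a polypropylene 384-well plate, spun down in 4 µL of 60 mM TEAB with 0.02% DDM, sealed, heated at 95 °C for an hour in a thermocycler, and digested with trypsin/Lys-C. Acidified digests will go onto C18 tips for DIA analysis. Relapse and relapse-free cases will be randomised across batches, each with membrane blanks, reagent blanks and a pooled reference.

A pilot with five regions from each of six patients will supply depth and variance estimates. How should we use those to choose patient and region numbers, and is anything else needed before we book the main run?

Each region is about 0.16 nL of tissue, so we have perhaps 15 to 30 ng of protein before losses. That should suit sensitive DIA, although collagen-rich stroma may give modest depth, which the pilot will show. Could we lose our 4 µL during heating? A few tens of microlitres of headspace hold only about 0.02 µL of water as vapour, so a sealed well under a heated lid should be fine. DDM limits adsorption, our blanks expose contamination, and randomisation keeps batch drift from tracking relapse.

The larger risk is treating thirty regions as thirty independent observations when relapse belongs to the patient. The variance of a patient's mean is the between-patient variance plus the within-patient variance divided by the number of regions. If both standard deviations were 0.7 on the log2 scale, that would give 0.98 with one region, 0.65 with three and 0.59 with five. Beyond three, we gain little unless the stroma is much patchier than that.

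With three regions, 80% power and a threshold of 0.001 as a rough allowance for multiple testing, we would need around 25 patients per group for a twofold difference and nearly 70 for a 1.5-fold difference. Those figures are illustrative, and our pilot estimates will be loose too, since six patients can leave a protein's true standard deviation at twice the observed value. The spread across many proteins should be a steadier guide than any favourite candidate.

So we run the pilot as designed, estimate both variance components for consistently quantified proteins, and size the cohort using their upper-quartile values and the smallest effect we would pursue. We expect to take three regions per patient, going higher only if within-patient variance clearly dominates, and to spend the remaining capacity on patients. Nothing else needs adding before we book.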